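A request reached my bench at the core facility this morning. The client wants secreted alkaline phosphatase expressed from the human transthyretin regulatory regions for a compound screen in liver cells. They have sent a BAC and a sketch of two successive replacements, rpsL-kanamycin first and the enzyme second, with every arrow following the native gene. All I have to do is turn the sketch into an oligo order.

One arrow needs turning around. The cassette drives itself and will be gone by delivery, yet its direction can determine whether E. coli maintains the intermediate. At this locus, following the gene gives no stable intermediate, while opposing it works.

I will design the oligos to put the kanamycin end beside the upstream arm and the cassette's promoter beside the downstream arm. Before exchanging in the sense-oriented phosphatase, I will verify junctions, digest and streptomycin sensitivity in regrown retransformants. Support stops at this one gene, so requests for untested loci get both orientations.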